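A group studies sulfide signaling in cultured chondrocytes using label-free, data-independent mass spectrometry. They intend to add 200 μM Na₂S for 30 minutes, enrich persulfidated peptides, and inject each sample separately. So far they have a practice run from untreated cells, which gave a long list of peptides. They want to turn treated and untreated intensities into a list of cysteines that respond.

The design follows from what produces an intensity. Approximately,

eluate intensity = protein amount × fraction persulfidated × recovery × instrument response.

The persulfidated fraction is already above zero at rest, so identifying a peptide cannot establish induction. Dividing treated by vehicle cancels instrument response and, with consistent handling, recovery:

observed ratio = loading ratio × change in persulfidation.

That last factor may be about one. Sulfide cannot directly modify reduced thiols, and a short pulse can leave nearly every measured site unchanged, even where polysulfide or hours of GYY4137 would raise most. Yet sulfide salts can raise total persulfidation in some cells over 1 to 24 hours. Laboratories differ for untested reasons, so the chondrocytes need their own check. A failed assay can also give ratios of one, which makes a positive control essential.

1. Pilot vehicle, fresh Na₂S, and 200 μM Na₂S₄ for 30 minutes. To map susceptible sites, make the polysulfide the main treatment. To study sulfide itself, vary its dose and duration in cells.
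2. Quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, digest, and reserve some input.
3. Capture samples in parallel on streptavidin, elute with TCEP, and alkylate with iodoacetamide.
4. Discard eluted peptides without cysteine. Calculate corrected ratio = eluate ratio ÷ median ratio of non-cysteine input peptides. The eluate's own median would cancel a widespread response.
5. Run four replicates and require values in three. Call increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. Distrust scattered hits that fail multiple-testing correction.
6. Check for disulfide-linked false positives by counting bead-retained peptides bearing both alkylation labels, expecting about 1-2%.
7. Compare distributions. Flat sulfide beside shifted polysulfide supports no detectable induction, although rare sites could be missed. Follow up by measuring total persulfidation in identically treated cells. If both are flat, troubleshoot reagents, enrichment, and normalization.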